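A biochemist watching two nucleotides compete for KRas would naturally read a slow fluorescence rise as the unlabelled one letting go. But the protein can generate that rise alone, probably by slowly leaving a non-binding state. Excluding this step should inflate the competitor's fitted on-rate. I take from this that a fit charges omitted processes to included ones.

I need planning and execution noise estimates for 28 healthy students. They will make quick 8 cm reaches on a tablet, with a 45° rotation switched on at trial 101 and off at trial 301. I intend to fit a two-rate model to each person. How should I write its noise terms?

Constant variances would exclude a process too. The learner, like the protein, seems to contribute something extra: planning noise that grows with the fast state's magnitude. Execution noise would be my overcredited competitor, and planning would look steadier than it is.

The biochemist can leave out the competitor, but I can't remove execution from a reach, so I need a signature within the data. I'll write fast planning variance as s² + κ²x_f², with x_f the fast state, and also fit constant and error-dependent execution noise. Then I'll subtract noise-free trajectories and compare lag-one autocovariance, in 21-trial windows, against simulations. That should be clearer than AIC, since an early climb points to planning and an early drop to execution.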